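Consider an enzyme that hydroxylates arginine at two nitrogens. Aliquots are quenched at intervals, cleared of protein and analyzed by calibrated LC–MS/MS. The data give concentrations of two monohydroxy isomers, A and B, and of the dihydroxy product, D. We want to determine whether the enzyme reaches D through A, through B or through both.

Equating measured B with enzymatic B assumes that nothing else makes it. However, D can revert to monohydroxy forms without enzyme. Suppose it decays with first-order constant k, and a fraction f becomes B. Then

dB/dt = v + f·k·D,

where v is net enzymatic production. Integrating through incubation and handling gives

B = ∫v dt + f·k·∫D dt.

One measurement cannot separate these terms. A no-enzyme control removes both, since D never forms. A quenched, protein-free sample, however, has v = 0 while retaining D, so aging it isolates breakdown:

D(t) = D₀exp(−kt), and B(t) − B₀ = f·[D₀ − D(t)].

Therefore, measure promptly, hold the sample at room temperature, and remeasure against an internal standard after hours, a day and a week. Growth of B as D falls reveals a nonenzymatic source. Fit k and f, then compare f·k·∫D dt with fresh B. Agreement means breakdown could suffice, while a clear excess suggests another route. Repeat for A.

The model has limited experimental support, and k may differ before quenching, so confirm the order by supplying each isomer as substrate.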